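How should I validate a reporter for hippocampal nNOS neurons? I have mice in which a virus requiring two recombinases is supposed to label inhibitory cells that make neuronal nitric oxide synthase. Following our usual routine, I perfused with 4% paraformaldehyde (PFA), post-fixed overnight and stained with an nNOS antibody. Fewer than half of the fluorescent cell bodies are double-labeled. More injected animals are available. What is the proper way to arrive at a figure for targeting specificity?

Counts like yours arise from two things: which cells the virus labels, and how much of their nNOS the antibody can still recognize after fixation. Standard 4% PFA can conceal it, probably through epitope masking, so that perhaps half of the otherwise detectable somata appear negative. Cutting the overnight step alone is not a dependable remedy. The concentration needs to come down too.

1. Prepare 1% PFA in 0.1 M phosphate buffer, pH 7.4. Keep this tissue away from 4% at all stages, perfusion included.

2. Pilot the timing. One unvalidated starting scheme is to decapitate under deep anesthesia and immerse blocks containing the hippocampus for one, two or four hours at 4°C. Adopt the shortest time that preserves structure and reporter throughout.

3. Rinse promptly. The tissue will be soft, so support it in agarose for the vibratome, or cryoprotect and freeze it. Section at about 50 µm.

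4. Stain it in one batch with 4% tissue. Match the animals' stimulation history, since activation may alter staining.

5. Score thin confocal planes. Pyramidal cells and their dendrites stain after gentle fixation, so make sure that signal is inside the reporter cell, and do not use them as negative controls.

6. Report 100 × double-positive somata / all reporter-positive somata for each animal, stating the fixation. Look at processes as well. They can be positive when the soma is blank, which makes this figure a minimum.

7. Examine injected mice missing one or the other recombinase before concluding that the virus leaks.

The supporting evidence is thin. It does not disentangle concentration from time or show that immersion outperforms perfusion. Your side-by-side staining will reveal the benefit for your antibody and cells, whereas a few bright neurons cannot, because strong expressers may stain either way. Use separate, more firmly fixed tissue if other antigens or fine anatomy require it.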